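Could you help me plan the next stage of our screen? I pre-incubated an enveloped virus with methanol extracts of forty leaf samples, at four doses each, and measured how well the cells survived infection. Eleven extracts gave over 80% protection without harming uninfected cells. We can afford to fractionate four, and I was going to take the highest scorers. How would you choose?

Your highest scorers could owe everything to traces of pheophorbide A, a common chlorophyll derivative that can be antiviral even with dark incubation. Measure it in each extract by HPLC at 650 nm against a standard, and run a dose-response curve of the pure compound in your assay. Multiply extract dose by pigment mass fraction and read the expected protection off that curve, diluting if it nears 100%. Choose the hits that exceed expectation most, beyond the combined uncertainty. Experience varies between labs, so let your curve establish whether the pigment matters here.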